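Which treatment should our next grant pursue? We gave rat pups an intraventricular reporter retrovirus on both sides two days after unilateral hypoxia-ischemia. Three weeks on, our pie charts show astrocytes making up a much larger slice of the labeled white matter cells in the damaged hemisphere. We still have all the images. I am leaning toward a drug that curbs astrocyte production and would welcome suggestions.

**Best answer:** First establish that there are extra labeled astrocytes. At that injection time, the damaged hemisphere tends to yield fewer labeled cells, probably because infectable progenitors have died even as stem cells expand. Your pies may be very different sizes.

Evidence on the size of this gap is sparse, so recount matched white matter samples. Calculate R as damaged total / opposite total, then multiply by the fold change in astrocyte share. A product of 1 or less gives no support for overproduction by labeled cells, and protecting oligodendrocyte progenitors may deserve your grant instead.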